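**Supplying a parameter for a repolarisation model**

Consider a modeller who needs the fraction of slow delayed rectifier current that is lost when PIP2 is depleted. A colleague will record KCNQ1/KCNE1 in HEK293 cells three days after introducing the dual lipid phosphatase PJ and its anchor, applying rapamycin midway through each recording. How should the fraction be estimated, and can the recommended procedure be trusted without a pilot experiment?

The customary estimate is one minus the after/before ratio, which omits any current lost before recording began. PJ (Pseudojanin) with its anchor almost eliminates this current without rapamycin, so the model would inherit a number measured on a small remnant.

The experiment needs cells with active enzyme and anchor, dead enzyme and anchor, and neither. Match the enzyme groups for DNA dose and expression time. Select by fluorescence, retaining nearly silent cells. At a fixed time after break-in, before any drug, divide end-of-pulse and tail currents by capacitance and compare the groups.

This comparison needs no pilot, because it measures the baseline difference directly. The size of the loss cannot be assumed, since laboratories obtain differing results, and must be measured locally. Weaker expression, shorter expression and a voltage-sensitive phosphatase are unproven ways to preserve current, and each needs a trial with the comparison repeated.

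When baselines agree, give the modeller the rapamycin response assessed against time-matched dead controls. When the active baseline is lower, supply that loss separately and restrict the ratio to the remaining current.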